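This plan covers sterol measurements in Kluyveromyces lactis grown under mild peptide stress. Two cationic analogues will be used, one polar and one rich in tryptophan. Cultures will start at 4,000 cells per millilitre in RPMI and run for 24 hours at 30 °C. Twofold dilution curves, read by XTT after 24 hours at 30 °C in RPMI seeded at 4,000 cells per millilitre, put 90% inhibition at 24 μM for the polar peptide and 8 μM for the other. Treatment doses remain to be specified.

A cationic peptide's potency depends on the salt, cell density, exposure time and endpoint used to measure it. This causes trouble when a short killing assay in low-salt buffer is used to set doses for growth medium. A salt-tolerant analogue may then need no increase while a close relative needs a very large one, and their ranking can reverse.

Here the curves were obtained in the same medium, at the same inoculum and for the same time as the planned cultures. Any effect of salt is already included in each value, so we will use them directly, with no conversion or separate test of salt tolerance.

Starting doses will be one quarter to one half of each 90% inhibitory concentration. That gives 6 to 12 μM for the polar peptide and 2 to 4 μM for the tryptophan-rich one. We will adjust from the existing curves to leave enough biomass for extraction. A routine dilution plate will accompany the cultures, and we will confirm substantial but reduced growth and mostly intact membranes before collecting cells.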